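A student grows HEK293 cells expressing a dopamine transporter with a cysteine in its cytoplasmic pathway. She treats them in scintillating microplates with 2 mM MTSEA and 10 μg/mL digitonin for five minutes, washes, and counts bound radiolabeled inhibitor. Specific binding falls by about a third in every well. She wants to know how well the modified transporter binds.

**1. The cysteine faces the cytoplasm, and only one digitonin dose was used. Why does that matter?**

Inhibition equals the fraction modified multiplied by the fractional effect of modification. Every transporter might have lost a third of its binding, or a third might have lost everything while the rest went unreached. Although nominally permeant, even millimolar MTSEA can miss cytoplasmic cysteines in poorly permeabilized cells, whatever instrument reads the binding.

**2. What should she do next?**

She should cross 1 μM to 5 mM MTSEA with digitonin from zero to beyond 25 μg/mL, treating for five minutes. After washing and measuring specific binding, she should normalize each curve to reagent-free wells at the same digitonin dose. She should choose the lowest dose that gives maximal inhibition while preserving binding in those control wells, then test the parent lacking the cysteine there.

**3. When could she conclude that modified transporters still bind?**

She can consider this only if inhibition levels off short of completion with both detergent and reagent. Agreement among wells cannot establish complete modification.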